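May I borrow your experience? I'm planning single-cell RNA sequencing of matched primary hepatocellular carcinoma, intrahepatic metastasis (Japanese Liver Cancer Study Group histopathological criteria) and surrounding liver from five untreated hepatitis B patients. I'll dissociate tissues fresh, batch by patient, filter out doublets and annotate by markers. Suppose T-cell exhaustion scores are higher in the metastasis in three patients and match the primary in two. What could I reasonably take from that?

I'd take it that T cells look more exhausted in the metastasis in some of your patients and similar to the primary in others. That is a reasonable lead, but three out of five doesn't establish a general feature of metastases or define two patient subtypes.

The pairing is what makes it worth having. Each patient supplies their own hepatitis B background, nobody has had treatment, and tissues from one patient share a batch, so those factors are unlikely to create a within-patient difference. Still, your sample size is five, however many cells you sequence.

I do wonder whether a lesion called a metastasis could really be a second primary, since those arise in hepatitis B livers. But the criteria pick out features such as growth from portal tumour thrombi and nearby satellites with matching histology, which favour true spread. An occasional wrong call is possible, but most would have to be wrong to undo a reading this modest. Lose one pair and you have two of four or three of four, which says the same thing. The measured difference between the lesions would also remain. So I'd be comfortable using the pathological classification.

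I'd show the five paired differences individually, with surrounding liver as each patient's reference, and report higher exhaustion scores in three of five histologically defined metastases, with none lower, as a pattern to test in a larger cohort.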